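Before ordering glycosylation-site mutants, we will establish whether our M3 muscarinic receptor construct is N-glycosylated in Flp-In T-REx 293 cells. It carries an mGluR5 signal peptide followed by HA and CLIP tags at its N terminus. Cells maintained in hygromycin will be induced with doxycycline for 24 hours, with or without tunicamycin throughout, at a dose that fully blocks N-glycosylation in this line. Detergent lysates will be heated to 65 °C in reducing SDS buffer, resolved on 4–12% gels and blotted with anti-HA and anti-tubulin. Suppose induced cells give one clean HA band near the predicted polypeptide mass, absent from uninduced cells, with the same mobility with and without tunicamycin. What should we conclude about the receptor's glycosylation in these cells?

A band that appears only with doxycycline is very likely your construct, and the tunicamycin was present throughout induction at an effective dose. That leaves little room for older glycosylated receptor or incomplete inhibition, and hygromycin selection should not interfere. A gradient gel could miss one small glycan, but M3 has several potential sites, which together should produce a visible shift. So the material in that band probably carries little or no N-glycan.

Whether it represents the whole receptor population is another matter. The blot shows molecules that enter the gel, transfer and still present a recognizable HA epitope. Tubulin vouches for loading, but for none of those properties of the receptor. Heating can aggregate receptors, although 65 °C is moderate and a clean lane without signal near the well makes that less likely.

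The tag's position worries me more. Behind a signal peptide, HA travels through the inside of the secretory pathway. Its tyrosines sit beside acidic residues, making them plausible targets for sulfation in the late Golgi, which could prevent antibody binding. Trimming of the exposed end would have the same effect. Either could hide mature, glycosylated receptor while leaving visible a pool that never entered the pathway properly. That pool would run near the predicted mass and ignore tunicamycin, just as you describe. I might also expect a faint immature glycosylated band, but rapid export could keep it scarce.

I would conclude only that the HA-reactive species is not detectably N-glycosylated, and hold the mutant order for one experiment. Label intact induced cells with a membrane-impermeant fluorescent CLIP substrate, then scan a gel of unheated lysate treated with and without PNGase F. A slower band that shifts down would establish glycosylation independently of HA. I am confident that the blot alone cannot exclude glycosylation, and I think a hidden glycosylated population is more likely than not, though sulfation is only a candidate explanation.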